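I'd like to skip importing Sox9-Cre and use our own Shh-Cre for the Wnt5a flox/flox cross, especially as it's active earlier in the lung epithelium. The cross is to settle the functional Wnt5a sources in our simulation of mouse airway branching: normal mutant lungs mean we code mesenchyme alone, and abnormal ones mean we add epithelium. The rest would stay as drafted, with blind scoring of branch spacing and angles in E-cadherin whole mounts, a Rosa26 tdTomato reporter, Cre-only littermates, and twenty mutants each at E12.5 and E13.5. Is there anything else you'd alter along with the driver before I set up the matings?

Shh-Cre recombines throughout the lung endoderm before branching begins, which leaves time for epithelial Wnt5a to disappear by E12.5. It also avoids the activity of Sox9-Cre in airway cartilage precursors. The usual allele disrupts one copy of Shh, but your Cre-only littermates cover that on its own. Twenty mutants per stage, scored blind, should reveal a substantial change in geometry.

Suppose the reporter is uniformly red, the controls are normal, and the mutants are normal too. Would mesenchyme alone then be the right model? Wnt5a is secreted, and at these stages it is expressed in both the distal epithelium and the adjacent mesenchyme. Responding cells may draw on either supply. Removing the epithelial one could therefore change nothing because the mesenchyme covers for it, even if the epithelium normally provides a useful share.

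The cross asks whether epithelial Wnt5a is necessary while the other source is intact, but the simulation needs to know whether it contributes. A normal result fits both an irrelevant source and a redundant one. More embryos or an earlier driver cannot separate them, and the wrong choice would surface when the model predicts what happens after mesenchymal loss.

What would separate them? The epithelial contribution has to be tested with the mesenchymal supply removed. If deleting both sources is worse than deleting the mesenchymal one, the epithelium is doing something. That requires another driver and more breeding, but it addresses the decision you intend to make.

Use Shh-Cre, and add an early mesenchymal driver such as Dermo1-Cre, so that you compare epithelial, mesenchymal and double deletions with matching Cre controls. Include epithelium in the model if its deletion alters branching alone or worsens the mesenchymal phenotype. Code mesenchyme alone only if mesenchymal deletion is abnormal and epithelial deletion adds nothing in either setting. Before accepting that negative, confirm loss of the floxed exon in mutant epithelium, since tdTomato reports only its own locus. If deletion is incomplete, repeat over a null allele.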